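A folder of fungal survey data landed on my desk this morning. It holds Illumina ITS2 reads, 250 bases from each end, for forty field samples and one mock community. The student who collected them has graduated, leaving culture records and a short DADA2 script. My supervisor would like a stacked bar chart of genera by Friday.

Those bars will add up to 100% whatever gets discarded, so I need to think about whose reads survive. In some fungi, including Trichoderma, forward quality can crash mid-read. Such pairs fail the error filter or refuse to merge, and the biggest bar segment could simply be absent. Allowing more expected errors wouldn't repair the overlap.

Once primers and read-through are off, I'll view quality sample by sample. Whatever I see, I'll run everything through Trimmomatic PE with SLIDINGWINDOW:5:20, because a rare affected genus might not show in the plots. Complete pairs then go to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, followed by fresh error learning, denoising and merging.

It isn't known how widespread this problem is, so I want an untrimmed version beside mine. I'll compare merged-to-raw fractions, genus counts and log2(trimmed share / untrimmed share), noting newcomers separately. The mock and culture records will help me judge them. If long amplicons drop out, I have probably cut away their overlap and should ease the trimming.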